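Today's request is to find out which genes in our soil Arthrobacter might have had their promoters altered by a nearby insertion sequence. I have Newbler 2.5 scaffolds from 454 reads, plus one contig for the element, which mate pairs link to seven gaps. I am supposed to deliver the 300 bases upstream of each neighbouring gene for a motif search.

Those upstream sequences depend on correct junctions. The element's contig pools several copies and may end in one copy's flank, so pasting it everywhere could manufacture a shared promoter motif. Requiring end-to-end matches would instead lose real sites. I will align each flank locally and accept correctly oriented overlaps above roughly 95% identity despite an unmatched repeat tip, checking whether that tip belongs beside another copy. Then I will trim it, keep the unique flank, and count the overlap once. Only after checking mate-pair spacing will I extract the upstream regions.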